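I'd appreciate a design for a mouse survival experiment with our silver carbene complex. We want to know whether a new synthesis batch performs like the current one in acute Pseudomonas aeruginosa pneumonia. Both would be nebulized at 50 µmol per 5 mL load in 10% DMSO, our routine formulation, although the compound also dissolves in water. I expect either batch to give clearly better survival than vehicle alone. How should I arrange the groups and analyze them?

Your shared DMSO vehicle suits this question. It becomes a concern when you compare doses or rank different compounds, because water-soluble silver carbenes nebulized in 10% DMSO lose survival benefit as the dose increases. You have one compound at one dose. Any interaction between that compound and DMSO applies to both arms, so an ordinary batch comparison is appropriate.

1. Decide beforehand how large a survival difference would make the new batch unacceptable. Use that margin and your expected survival to calculate group sizes for an equivalence test.
2. Confirm the identity and purity of each batch. Prepare both at 50 µmol per 5 mL in the same 10% DMSO, and check that they dissolve completely.
3. Infect one cohort from one inoculum. Randomize the mice to the current batch, the new batch or a sham receiving 10% DMSO alone.
4. Treat all groups concurrently, with identical nebulizer settings, exposure times and schedules. Balance the order of exposure and clean the equipment between loads.
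5. Have observers who are blind to the assignments follow the animals for the same period, using the same predefined humane endpoints.
6. Subtract sham survival from survival with each batch. The current batch should show its expected benefit, since two treatments can look alike simply because neither worked that day.
7. Calculate survival with the new batch minus survival with the current batch, along with its confidence interval. Compare the whole interval with your margin, because a nonsignificant difference alone does not establish equivalence.

Go ahead with 10% DMSO in all three groups. Accept the new batch as equivalent at this dose and in this formulation when the current batch beats the sham and the interval between batches lies entirely within your margin.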